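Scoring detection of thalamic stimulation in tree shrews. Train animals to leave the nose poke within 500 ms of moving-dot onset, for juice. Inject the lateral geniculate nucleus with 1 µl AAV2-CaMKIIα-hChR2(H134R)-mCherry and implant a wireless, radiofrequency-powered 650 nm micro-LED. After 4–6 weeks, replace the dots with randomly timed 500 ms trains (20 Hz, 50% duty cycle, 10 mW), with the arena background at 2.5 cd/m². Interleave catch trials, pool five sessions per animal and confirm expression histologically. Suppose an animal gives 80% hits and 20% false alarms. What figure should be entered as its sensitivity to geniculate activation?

We can calculate d′ as z(0.80) minus z(0.20), about 1.68, but let's ask what the animal detected. ChR2(H134R) peaks near 470 nm and responds negligibly at 650 nm, so this LED should not drive the transduced neurons, however good the histology looks.

What else does the light do? Red light travels well through tissue, and 10 mW could send a visible amount to the retina, through the head or by leaking from the implant. Tree shrews have cone-dominated retinas, and their long-wavelength cones, peaking near 555 nm, retain sensitivity at 650 nm. A dim 2.5 cd/m² background offers little masking, and we have trained these animals to report visual onsets. Heating and the radiofrequency switching could also provide cues, although flicker is the likelier one. Catch trials with the device off measure guessing and control for none of these. With essentially no opsin drive, such cues could account for the entire score.

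We should enter no figure for geniculate sensitivity. The 1.68 describes detection of the implant switching on, probably by seeing red light. To measure what we intended, we need a blue LED near 470 nm or a red-shifted opsin such as ChrimsonR, confirmed neural responses, masking light, and opsin-free animals that perform at chance under identical stimulation.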